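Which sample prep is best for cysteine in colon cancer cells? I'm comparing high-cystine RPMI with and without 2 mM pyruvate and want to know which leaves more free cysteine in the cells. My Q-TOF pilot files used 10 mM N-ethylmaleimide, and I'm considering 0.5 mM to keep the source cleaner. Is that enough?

Leave it out for this comparison. At either concentration, it strips cysteine from the reversible pyruvate adduct, so your groups may look alike even when their free pools differ.

Use straight 80% methanol and track the stable cysteine–triose phosphate thioethers, 1DC and 3GC ([M+H]⁺ 194.0482), which form while cells are alive. Identify and normalise them with labelled standards, match cell volumes, and compare fold changes only. Rule out differences in triose phosphates and secretion. The supporting evidence is slim, so first show that both peaks follow a cystine titration.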